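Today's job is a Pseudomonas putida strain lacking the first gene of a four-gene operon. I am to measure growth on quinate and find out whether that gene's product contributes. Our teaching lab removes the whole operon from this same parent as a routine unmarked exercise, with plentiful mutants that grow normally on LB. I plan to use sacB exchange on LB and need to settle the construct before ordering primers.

A hasty insertion mutant could blame my gene for a quinate defect that really belongs to the three genes behind it. That argues for an unmarked in-frame deletion.

Is there any reason to expect trouble recovering one? The trouble I know of arises upstream of essential genes, where bench experience at one P. aeruginosa locus shows that a dispensable gene can resist clean deletion yet accept a co-oriented resistance cassette. Perhaps the deletion lowers expression of the essential neighbors, or perhaps the mutant is just too rare to find without selection.

Neither applies to me. Cells grow normally on LB without this entire operon, so nothing in it, including any internal promoter, is needed during construction. Unmarked mutants lacking my gene along with the rest are also easy to find. This is an ordinary locus.

I'll join flanks of about 0.5 kb in frame, isolate integrants, and resolve them on LB with 10% sucrose. After confirming vector loss and checking the deletion by colony PCR, I'll run the quinate curves. I'm ordering primers for that one construct.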